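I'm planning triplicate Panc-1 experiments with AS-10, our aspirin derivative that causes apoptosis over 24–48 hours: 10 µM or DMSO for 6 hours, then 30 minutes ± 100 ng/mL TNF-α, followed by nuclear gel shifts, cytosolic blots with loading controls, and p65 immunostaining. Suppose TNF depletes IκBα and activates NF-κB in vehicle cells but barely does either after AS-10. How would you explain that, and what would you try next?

TNF normally activates the IKK complex, which phosphorylates IκBα and marks it for ubiquitination and proteasomal destruction. That frees p65 to enter the nucleus and bind DNA. If AS-10 only prevented nuclear import or DNA binding, IκBα would still disappear. Its survival puts the block at or before its degradation.

Since AS-10 eventually kills these cells, could they simply be too far gone to respond? To nearly abolish the response, most of them would have to be dead or dying by six and a half hours, whereas the apoptosis develops over 24–48 hours. A small early apoptotic fraction would only trim the signal. Dead, leaky cells would also lose cytosolic proteins, while you would be seeing IκBα retained against a loading control. And the immunostaining shows you individual cells, so you can see p65 staying in the cytoplasm around intact nuclei. Cell death is an unlikely explanation, and six hours is a reasonable pretreatment.

That leaves the question of which step is blocked. I would keep the same pretreatment and blot for phospho-IKKα/β and phospho-IκBα (Ser32/36) at 0, 5, 10 and 30 minutes after TNF, including MG132 in parallel wells to preserve phosphorylated IκBα. Loss of both signals would point to IKK activation or the receptor complex above it. Normal IKK phosphorylation with little phospho-IκBα would suggest inhibited IKK activity, which a kinase assay could test. Phospho-IκBα accumulating without MG132 would implicate ubiquitination or the proteasome. An NF-κB reporter or qPCR for CXCL8 and BIRC3 would then show whether transcription falls too.

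My reading would be that AS-10 inhibits TNF-induced NF-κB activation by preventing IκBα degradation, keeping p65 in the cytoplasm, and I would run the IKK and IκBα phosphorylation time course next.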